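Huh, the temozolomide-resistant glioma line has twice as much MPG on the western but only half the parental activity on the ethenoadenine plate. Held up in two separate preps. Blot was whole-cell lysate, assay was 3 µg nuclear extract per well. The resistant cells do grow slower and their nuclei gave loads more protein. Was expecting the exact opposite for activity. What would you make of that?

I'd suspect normalisation first. The blot and assay sample different fractions, and if resistant nuclei yield much more protein per cell, 3 µg represents fewer nuclei. Half the activity per µg could mean equal or higher activity per cell.

In order of likelihood:

1. Other protein is diluting the MPG, possibly through cytoplasmic carryover. Multiply activity per µg by total yield and divide by starting cell number. If the gap disappears, that is probably your explanation.
2. If your buffer lacks competitor DNA, DNA-binding proteins in 3 µg of extract may be covering the substrate, perhaps unequally between lines. Add excess purified MPG after the extract, where less cleavage than in extract-free wells suggests masking. Repeat with herring sperm DNA in all samples and standards, starting at 1 µg/ml.
3. The extra MPG isn't reaching the nuclear extract, because it is cytoplasmic, leaks out or stays on chromatin. Blot the actual assay extracts alongside cytoplasm and pellet, loading equal cell equivalents, with tubulin and lamin as markers.
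4. The plate is limited by the next step. MPG leaves an abasic site, so unless you finish with alkali, add excess APE1 and see whether the difference closes.
5. The MPG is inhibited or less active. Mix the two extracts, where less than additive activity suggests an inhibitor or masking.

Do the arithmetic and fraction blot first, then assay 1, 3 and 6 µg of whole-cell extract from counted cells at matched confluence. Include competitor and compare where activity is proportional to protein.

Lower activity could still be real, since less MPG can mean fewer toxic repair intermediates. Check MGMT and mismatch repair before linking it to resistance, as they are the commoner causes.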